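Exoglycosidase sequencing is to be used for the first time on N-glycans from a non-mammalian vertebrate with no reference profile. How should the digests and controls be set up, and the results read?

Use a cumulative series of digests on one fluorescently labeled pool, with a positive control for every enzyme and mass spectrometry alongside. Release with PNGase F, remembering that it misses glycans with core alpha1,3 fucose, although these are mainly a plant and invertebrate concern. Label with 2-AB or procainamide and run HILIC against a dextran ladder to obtain glucose units (GU).

Set up parallel aliquots containing no enzyme, broad specificity sialidase, sialidase plus beta-galactosidase, those plus fucosidases, and all of those plus hexosaminidase. Treat another with jack bean mannosidase to find oligomannose glycans. A few picomoles in 10 µL, overnight at 37 °C in 50 mM sodium acetate near pH 5.5, is a usual start, subject to the supplier's instructions. Remove the enzymes with a 10 kDa filter before injection.

Digest known substrates alongside, such as fetuin glycans for sialidase, IgG glycans for galactosidase, core fucosidase and hexosaminidase, and RNase B glycans for mannosidase. Include a process blank and an enzyme-only blank. Spiking a standard into one sample digest will reveal inhibition.

Read each trace against the previous one, checking that area lost from a peak reappears in its product. Expect losses of roughly 0.8 to 1 GU per galactose, 0.5 per GlcNAc or core fucose, and 0.7 to 0.8 per outer fucose, with sialic acid more variable. Most complex glycans should collapse to the common trimannosyl core. Follow up with linkage-specific enzymes where linkage matters.

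A shift is good evidence that a residue was exposed, but resistance does not prove absence. Nearby fucose can block galactosidase, and non-mammalian glycans may carry alpha-galactose, extra beta-galactose, sulfate or resistant sialic acids such as KDN. In zebrafish eggs, for example, a Gal beta1,4 Gal cap on Lewis x resists both bovine testis galactosidase and alpha1,3/4 fucosidase, even when ordinary controls digest fully. Repeat stubborn digests with more enzyme, then try alpha-galactosidase, fucosidase first, or mild acid desialylation. Treat mammalian database matches as suggestions, and report anything still resistant by its mass composition until MS/MS resolves it.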